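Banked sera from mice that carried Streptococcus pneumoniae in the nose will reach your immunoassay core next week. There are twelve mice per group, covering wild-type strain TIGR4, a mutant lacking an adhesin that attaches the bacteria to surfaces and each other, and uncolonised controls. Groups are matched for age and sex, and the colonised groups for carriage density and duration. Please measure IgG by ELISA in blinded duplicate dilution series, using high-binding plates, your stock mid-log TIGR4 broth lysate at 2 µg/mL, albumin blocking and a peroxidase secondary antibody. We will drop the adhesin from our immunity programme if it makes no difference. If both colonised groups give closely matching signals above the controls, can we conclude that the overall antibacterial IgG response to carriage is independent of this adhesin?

An adhesin mutant might colonise poorly and so deliver less antigen, but carriage density and duration are matched, which removes that explanation. Saturated wells could make different sera look alike, but the dilution series will expose any plateau, and the uncolonised mice account for background binding. Twelve mice per group should also reveal a large difference, with the confidence interval telling us how small a one we can exclude.

That leaves what is on the plate, since we can only detect IgG against antigens present in the coating. Mid-log broth lysate represents dispersed, rapidly dividing bacteria. In the nose, pneumococci live largely in attached aggregates and biofilms, and express a substantially different mixture of proteins. Often that mismatch would affect both groups equally. Here, though, the missing adhesin attaches bacteria to surfaces and each other, so the mutant may live in a more dispersed state even at the same density.

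Wild-type carriers could then make antibodies against biofilm-associated antigens that mutant carriers scarcely encounter. Those same antigens would be scarce in our lysate, while abundant proteins shared by both growth states would dominate the signal. The two groups could match closely, well above controls, while differing in the very part of the response most likely to depend on the adhesin. More mice or tighter duplicates would not recover it. We cannot say that such a difference exists, but we can be fairly sure this assay could miss it.

So matching signals would support only similar IgG binding to broth-grown TIGR4 antigens, and would not justify dropping the adhesin. We should run the same sera in parallel on lysate from biofilm-grown wild-type TIGR4, coated at the same protein concentration. If the groups agree on both coatings, with narrow confidence intervals, the case for dropping it becomes reasonable. If they separate on the biofilm coating, the adhesin shapes the response and belongs in the programme.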